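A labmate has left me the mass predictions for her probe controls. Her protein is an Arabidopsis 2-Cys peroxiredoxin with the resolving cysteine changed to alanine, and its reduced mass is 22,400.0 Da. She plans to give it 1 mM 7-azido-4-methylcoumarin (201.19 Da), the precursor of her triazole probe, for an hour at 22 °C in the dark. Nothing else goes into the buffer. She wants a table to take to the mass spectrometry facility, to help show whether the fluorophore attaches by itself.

I should put three rows in her table: 22,400.0 Da for whatever remains unmodified, 22,573.2 Da for a sulfenamide, and 22,367.9 Da for sulfur loss. A single row would assume the azide sits idle without copper and alkyne, yet her exposed catalytic thiol could react with it at this dose and time.

The adduct forms with loss of nitrogen, which gives me 201.19 − 28.01 = +173.18 Da. The light species is the parent minus 32.06, whereas dehydroalanine would fall at 22,365.9. I must ask the facility to deconvolute well below 22,400.

I will leave the abundances blank. With support from just one cysteine and one related dye, only her own time course can supply them. She should also bring solvent-only and pre-alkylated samples, where I expect neither product, and request a gentler ionization run. If the light peak gives way to the adduct, it is probably a fragment.

Even a clear adduct would not show that the fluorophore attaches, since the responsible azide is gone from her finished probe. For that question I will suggest 7-amino-4-methylcoumarin.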